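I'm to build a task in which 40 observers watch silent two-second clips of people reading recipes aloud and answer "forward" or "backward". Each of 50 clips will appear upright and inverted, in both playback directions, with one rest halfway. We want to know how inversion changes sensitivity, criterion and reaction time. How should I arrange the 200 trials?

In effect I'm asking whether something looks normal, while varying a second, glaring property that also makes it look normal or odd. When such a property changes unpredictably, people probably let it answer part of the question for them, and readjusting to each change may cost time.

Here, upright could suggest "forward" and inverted "backward". If I shuffle everything, I should expect a criterion more favourable to "forward" for upright faces, and slower responses to inverted ones. I could end up crediting face processing with two effects of my trial list.

Interleaving can itself produce those differences, so orientation goes in blocks. The evidence is limited, but they should then shrink or vanish while the upright sensitivity advantage stays. Twenty observers will get 100 upright trials, the rest, and then 100 inverted trials, and twenty will get the opposite order. Each block will use the same clips, half forward and half backward in random sequence, with responses taken after the clip ends. Before pooling, I'll check whether the orientation effect depends on which block came first.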